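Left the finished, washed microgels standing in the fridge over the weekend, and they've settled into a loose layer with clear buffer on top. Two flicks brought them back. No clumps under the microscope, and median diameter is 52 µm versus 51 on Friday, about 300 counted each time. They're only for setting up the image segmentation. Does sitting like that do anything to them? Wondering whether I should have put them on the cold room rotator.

No, sitting like that has done them no harm, and you didn't need the rotator. Microgels are slightly denser than buffer, so beads of this size settle, and because they're already crosslinked they can rest against each other without merging. Yours came back with two flicks and show no clumps. A 1 µm shift in the median is about 2%, the sort of difference you'd expect from sampling and focus alone.

Keep storing them upright in the fridge, tightly capped and covered with buffer. For the segmentation work, just resuspend them right before taking each aliquot, since larger beads settle faster and a partly settled tube gives a skewed size distribution. Then give them a few minutes to land in the imaging chamber so that they hold still for the pictures.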